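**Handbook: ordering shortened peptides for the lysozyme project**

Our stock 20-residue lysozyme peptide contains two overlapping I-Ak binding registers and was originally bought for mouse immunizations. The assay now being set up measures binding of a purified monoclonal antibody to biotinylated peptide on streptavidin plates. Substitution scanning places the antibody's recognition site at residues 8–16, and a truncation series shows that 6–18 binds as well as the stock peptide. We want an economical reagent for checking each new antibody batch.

1. Confirm what recognizes the peptide. When CD4 T cells read it on MHC class II, native residues up to four places before the core can add severalfold to potency, and they should be kept by default even if another register overlaps. This plate contains only antibody and immobilized peptide. No MHC molecule takes part, so the I-Ak registers have no bearing on the design.

2. Order residues 6–18. This covers the mapped site, and the truncation series already shows that it retains binding. Extending it to residue 4 is unnecessary.

3. Keep the biotin position and spacer used during mapping, because attachment can affect how readily the antibody reaches its site.

4. Coat every well with the same molar amount of peptide, so that differences in signal reflect the antibody.

5. Run serial dilutions of the new and reference antibody batches on one plate. Include wells without peptide and wells with an unrelated peptide to reveal background binding.

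6. Compare the fitted midpoints and plateaus, and release the batch if they meet the usual laboratory limits.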